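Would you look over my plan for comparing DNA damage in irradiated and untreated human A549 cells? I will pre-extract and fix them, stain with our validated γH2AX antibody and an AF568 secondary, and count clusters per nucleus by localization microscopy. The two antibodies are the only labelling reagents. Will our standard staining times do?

A hasty answer would see AF568 and break counting, and wrongly prescribe an overnight labelling pilot. That check belongs to TUNEL, where TdT adds bulky dye-dUTP to DNA ends, and where shorter reactions or more natural dNTPs reportedly reduce signals in fixed human cells, with no certainty that those signals were breaks.

Your dye arrives on an antibody, so there is no tailing reaction or nucleotide mix to tune. Keep your standard staining times, include the usual secondary-only control, and compare irradiated with untreated nuclei at identical thresholds.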